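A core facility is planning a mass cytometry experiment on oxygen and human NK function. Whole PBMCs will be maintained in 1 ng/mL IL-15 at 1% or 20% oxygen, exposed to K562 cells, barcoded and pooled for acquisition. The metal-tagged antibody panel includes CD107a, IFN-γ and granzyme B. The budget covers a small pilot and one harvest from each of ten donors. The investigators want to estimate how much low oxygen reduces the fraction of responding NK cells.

Harvest on day 3, and keep day 7 for proliferation or direct killing. The reason lies in the cultures, so it applies to metal tags just as it does to fluorescence.

1. Define the measurement. Run the five-hour challenge at each culture's assigned oxygen level. For each donor and marker, let H be the stimulated minus unstimulated percentage of positive NK cells at 1%, and let N be the same quantity at 20%. The estimate is R = H/N.

2. Allow both terms to change. Between harvests, R7/R3 = (H7/H3) × (N3/N7). If H holds steady while N halves, R doubles without any hypoxic recovery. Always report H and N with R.

3. Ask why N should fall. Normoxic NK cells proliferate in IL-15, and cytokine production declines with successive divisions. Hypoxic cells barely divide and retain their output. Expect IFN-γ ratios below 1 on day 3 but above 1 on day 7. CD107a moves from below 1 to about 1, although division explains that less well. Barcoding cannot correct a change that happened in the incubator.

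4. Test the explanation. Pilot both days in a few donors, labeling with a division-tracking dye before seeding and reading an aliquot on a fluorescence cytometer. If hypoxic IFN-γ is higher, compare cells with equal division counts. A smaller gap implicates proliferation.

5. Keep the PBMCs whole. Enriching NK cells before culture would save acquisition time, but their K562 response ratios tend to sit near 1 on both days.

6. Measure target death separately. Killing remains impaired on day 7 despite normal degranulation. Reduced granzyme B is supporting evidence only.

These directions rest on limited evidence, and day 3 is not a proven optimum. Chamber pressure can also increase degranulation, so run the pilot in the equipment you will use for all ten donors.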